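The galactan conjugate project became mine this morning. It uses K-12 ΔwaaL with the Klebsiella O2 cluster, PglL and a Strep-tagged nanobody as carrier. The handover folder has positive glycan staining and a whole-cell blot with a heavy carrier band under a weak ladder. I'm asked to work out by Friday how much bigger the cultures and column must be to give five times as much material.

Simply multiplying by five could lock in a poor host. K-12 makes no O-antigen, but its leftover O-antigen genes can still suppress glycosylation. I'll first measure ladder/(ladder + bare carrier) on an unsaturated, background-corrected blot, since some systems convert well regardless. If that's low, I'll delete wbbH through wbbL, keep wecA, and compare both hosts with identical plasmids and induction. A roughly tenfold yield gain is possible, though unproven for my carrier. I'll size the column from purified conjugate sugar per litre in the better strain.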